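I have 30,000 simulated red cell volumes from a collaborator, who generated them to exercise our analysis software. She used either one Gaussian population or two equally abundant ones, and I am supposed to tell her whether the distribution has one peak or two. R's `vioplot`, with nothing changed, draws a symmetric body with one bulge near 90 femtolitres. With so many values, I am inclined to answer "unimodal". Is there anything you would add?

Hold that answer. Default `vioplot` can smooth two real peaks into one when the means are around 2.5 within-group standard deviations (SD) apart, even at your sample size.

First run `diptest::dip.test(volume)` on the unrounded values. A small p-value counts against unimodality regardless of your picture. Then draw `DataVisualizations::MDplot` beside a fine histogram and look for a valley in both.

Add a Gaussian curve with the median as its centre and IQR/1.349 as its SD. A flatter top in your data hints at mixing. Check any feature against the quantiles, range and D'Agostino's skewness test, and disregard tiny wiggles.

Next, make your own sets of 30,000 values, with one group or two groups 2 to 3 SD apart. Use the same plots and test about 100 sets per setting, since sensitivity depends partly on your software.

Tell her which functions you used. If nothing appears, answer "no evidence of multimodality" and give the separation you could have caught. She might still have used two populations, as those under 2 SD apart make one peak.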